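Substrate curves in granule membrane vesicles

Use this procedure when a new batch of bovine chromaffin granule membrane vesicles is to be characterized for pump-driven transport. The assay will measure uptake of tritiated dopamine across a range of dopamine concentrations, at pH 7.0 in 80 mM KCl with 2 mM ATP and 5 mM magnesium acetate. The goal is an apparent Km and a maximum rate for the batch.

1. Keep 80 mM KCl in every tube. High chloride is a problem when ATP is the cargo being measured. That uptake peaks at roughly 5 to 20 mM chloride, depending on ATP, and is nearly abolished above about 50 mM. The cargo here is dopamine, whose uptake is at or near its maximum in 50 to 100 mM KCl, as is acidification.
2. Prepare one master mix of buffer, salt, ATP and magnesium, so that only dopamine differs between tubes.
3. Preincubate equal amounts of vesicles in the mix. This lets the pump build the pH gradient that dopamine transport uses.
4. Start triplicate reactions by adding dopamine, then filter and wash within the linear period, because the fit requires initial rates.
5. Subtract a blank containing 1 µM concanamycin B at each dopamine concentration, to remove signal that does not depend on the pump.
6. Fit the net rates to v = Vmax × [dopamine]/(Km + [dopamine]). No chloride adjustment is needed, so record both constants as the batch values at 80 mM KCl.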